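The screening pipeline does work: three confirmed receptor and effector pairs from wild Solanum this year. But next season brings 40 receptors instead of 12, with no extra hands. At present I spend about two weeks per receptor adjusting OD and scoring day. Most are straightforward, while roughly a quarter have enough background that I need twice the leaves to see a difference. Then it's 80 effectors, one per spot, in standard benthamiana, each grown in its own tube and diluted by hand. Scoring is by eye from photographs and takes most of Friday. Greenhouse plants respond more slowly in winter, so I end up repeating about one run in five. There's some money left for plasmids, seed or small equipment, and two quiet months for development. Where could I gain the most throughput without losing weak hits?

Your biggest gain is dropping the individual optimisation, which would take 80 weeks for 40 receptors. Use the quiet months to establish one standard condition, starting around OD600 0.3 per strain and photographing on days 3 and 5. Validate it with your three confirmed pairs, diluting the effectors until they mimic weak hits.

Then test new receptors in batches against empty vector at ODs of 0.1 and 0.3. Clean ones go straight into the screen. The noisy quarter may be activating benthamiana's own NRC helpers, which weaker expression may not cure, so get nrc2/3/4 knockout seed and donor-species NRC plasmids now. If background disappears in the knockout, screen there, co-delivering a donor NRC (try NRC2 first) that stays quiet with that receptor and supports a known pair. Otherwise, try a titration or a weaker promoter.

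Next, grow the effectors in deep-well plates from a glycerol master plate, and dilute with a multichannel pipette using plate reader ODs. One preparation can serve several receptors that day. Keep one effector per spot, since pooling risks the weak responses you want.

Spend the remaining money on LED shelving in a room held near 22 °C, which should cut the winter repeats. Include a weak positive and a no-effector spot on each plant so that you can recognise slow runs and score them later.

For Fridays, try red fluorescence imaging of cell death if you can borrow a suitable gel imager, with an ImageJ macro to measure the spots. Check it against your eye scores on the diluted positives, then review only borderline spots by hand.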